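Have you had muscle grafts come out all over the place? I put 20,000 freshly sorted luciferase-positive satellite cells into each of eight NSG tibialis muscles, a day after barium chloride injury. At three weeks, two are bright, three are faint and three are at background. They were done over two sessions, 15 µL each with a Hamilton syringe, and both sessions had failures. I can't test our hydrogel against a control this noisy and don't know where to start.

That scatter is common, and I'd suspect delivery first.

1. Cells may leak or miss the muscle. Practise with dye, inject 5 to 10 µL slowly along its length, and wait 30 seconds before withdrawing.
2. Cells settle quickly. Keep one aliquot per muscle on ice and resuspend just before loading. Check whether failures followed injection order.
3. Injury may be patchy. Standardise it (typically 50 µL of 1.2% barium chloride) and graft the same site.

Reimage the negatives with fresh luciferin, then section them for donor cells and central nuclei. Next time, image within 24 hours: early scatter implicates delivery, while later divergence suggests injury or host competition, which irradiation reduces. For the hydrogel, use opposite legs as paired controls and report both initial signal and subsequent growth.

If well-delivered grafts stay faint, digestion stress may be reducing survival. Try a 40-minute digest, inhibiting p38 and JNK throughout isolation (10 µM SB202190 plus 2.5 µM SP600125), against a DMSO control.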